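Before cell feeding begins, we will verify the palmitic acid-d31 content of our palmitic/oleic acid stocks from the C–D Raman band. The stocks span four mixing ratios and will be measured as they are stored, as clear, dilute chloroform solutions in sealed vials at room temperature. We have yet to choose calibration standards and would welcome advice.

Reading unknowns against prepared mixtures is risky when the two can pack differently, since the same molecule then gives different spectra. Dried mixtures of these acids, for instance, fail to match the ordered droplets of palmitate-loaded cells, probably through incomplete mixing, and that application needs DPPC-d62/DOPC references.

Such a mismatch requires chains packed against one another. Yours are dissolved and surrounded by chloroform, so there are no ordered domains or separate patches, and standards in that solvent will be in the same state as the stocks.

The obvious choice is therefore right. Dissolve weighed amounts of palmitic acid-d31 and oleic acid in chloroform to bracket your concentrations, measure them in identical vials, and read the stocks from a plot of C–D area against concentration.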